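When a method cannot resolve the members of a group, it assigns all their properties to one individual. Single-cell RNA sequencing of epithelial tissue, for instance, can report cells bearing the markers of two lineages. These look like a new intermediate type, but many are probably neighbours that stayed attached during preparation. Both sets of markers must be seen within individual cells before the type is named.

**Worked case**

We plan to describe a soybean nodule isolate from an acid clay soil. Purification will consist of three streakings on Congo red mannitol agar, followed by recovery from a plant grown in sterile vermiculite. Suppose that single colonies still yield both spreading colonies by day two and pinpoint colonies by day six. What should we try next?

Both purification steps take one object to contain one lineage, and anything that stays attached defeats them. The colony is the counterpart of the sequenced cell, and its two forms are the two sets of markers. Different bacteria can found a colony together, probably as a clump, and can occupy one nodule even if one cannot nodulate. We could thus describe a variable strain that doesn't exist. Unlike suspect sequencing records, however, the partners should be recovered and kept.

Forms that outlast streaking and plant passage are not thereby dimorphic. Suspend one colony in buffer with sodium deoxycholate and vortex at full speed for five minutes. The evidence is limited and fixes no dose, so compare a dilute series with plain buffer, making sure that both types survive. Incubate dilution plates for at least seven days, then test several colonies of each type for stable morphology and reproducible BOX-PCR fingerprints. Describe genetically distinct lines that breed true as separate strains. Consider dimorphism if the types match genetically and dispersed cells still regenerate both.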